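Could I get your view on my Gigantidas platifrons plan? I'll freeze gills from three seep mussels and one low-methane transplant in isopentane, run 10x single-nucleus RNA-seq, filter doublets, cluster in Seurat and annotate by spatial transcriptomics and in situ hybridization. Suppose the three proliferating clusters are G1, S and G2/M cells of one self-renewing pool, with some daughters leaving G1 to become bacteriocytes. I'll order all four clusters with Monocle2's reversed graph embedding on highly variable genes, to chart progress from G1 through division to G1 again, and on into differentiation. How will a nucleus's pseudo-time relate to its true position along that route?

I'm picturing clean nuclei, convincing clusters and matching in situ signals, yet a wrong ordering. Those checks establish cell identity, but none tests the shape of the trajectory. The supposed route is a loop, G1 to S to G2/M and back to G1, with an exit towards bacteriocytes. Monocle2's default reversed graph embedding fits a tree, which cannot close a loop, so the mismatch is built in.

Would another algorithm rescue it? One that permits cycles could recover the shape, but I see a deeper limit. In a self-renewing pool, G1 before division and G1 after division are essentially the same expression state. These data cannot assign them different positions, and agreement between tree methods wouldn't help.

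So I expect pseudo-time to track progress locally, especially during bacteriocyte maturation, but not along the whole route. The cycle will be cut or folded, with newborn daughters placed alongside G1 nuclei about to replicate. Rooted in G1, the tree will probably show S and G2/M as a dead-end branch, resembling a second fate, or wrongly place them directly before bacteriocytes. I'd model cycle phase separately as a circular coordinate, order only G1 and bacteriocyte nuclei for differentiation, and test the connection by EdU pulse-chase if feasible.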